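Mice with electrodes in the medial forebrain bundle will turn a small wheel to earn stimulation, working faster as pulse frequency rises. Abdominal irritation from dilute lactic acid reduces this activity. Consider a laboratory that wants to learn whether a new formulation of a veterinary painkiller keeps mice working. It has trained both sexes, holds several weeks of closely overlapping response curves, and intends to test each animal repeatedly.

The customary approach is to borrow one published acid concentration for every animal, but equal baselines do not imply equal sensitivity. Among Fischer 344 rats, females need roughly 1.8% to lose as much maximal responding as males lose at 5.4%. One exposure to the male concentration can almost stop a female responding, and she may remain impaired after two weeks. Using the lower concentration throughout gives males an easier challenge, so a weak drug may seem to work only in them.

The evidence is narrow, particularly for lasting impairment, and findings vary among laboratories. Neither the concentrations nor their ratio can be assumed for mice, so measure what your animals need.

1. **Establish stability.** Fit a sigmoid to each frequency-rate curve to obtain its plateau, Rmax, and the frequency giving half that rate, EF50. Both should remain within 15% of their means over five sessions.
2. **Pilot each sex.** Start a few animals at a low concentration and work upward, allowing recovery between injections.
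3. **Score both changes.** Subtract postinjection Rmax from preinjection Rmax, and preinjection log EF50 from postinjection log EF50. Positive values mean depression. The plateau can fall while EF50 stays put.
4. **Match the effect.** Select for each sex a concentration that lowers Rmax partially and by a similar amount. This choice matters most, although it does not guarantee equal pain or inflammation.
5. **Verify recovery.** Retest only when an animal regains its original baseline. A persistently impaired mouse can show a deceptively small change within a session.
6. **Test the formulation.** Counterbalance it with vehicle and a positive control. In rats, ketoprofen at 3 mg/kg subcutaneously, 30 minutes before acid, mainly restores Rmax. Confirm a suitable mouse dose.
7. **Analyze by sex.** Different concentrations confound a direct comparison. State each beside the drug effect, since protection against mild irritation may disappear with stronger irritation.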